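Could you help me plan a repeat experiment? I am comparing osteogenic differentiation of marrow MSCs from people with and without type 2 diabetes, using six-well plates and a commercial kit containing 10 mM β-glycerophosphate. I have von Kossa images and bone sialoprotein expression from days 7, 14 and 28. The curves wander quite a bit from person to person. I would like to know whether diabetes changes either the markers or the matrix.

Curves like yours arise from both cell behavior and the phosphate that cells liberate from β-glycerophosphate. Release differs by person, culture age and time since feeding, and phosphate can lower bone sialoprotein expression.

Make your own medium, substituting 3 mM sodium phosphate at pH 7.4. Dissolve the final layers in acid and run colorimetric calcium and phosphate assays. A molar ratio well short of 1.63 warns of precipitation that von Kossa and infrared can overlook.

Not every laboratory finds the same, so track medium phosphate between feeds in both groups.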